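Whose signal are you measuring? A red reporter used to count macrophages in zebrafish larvae also labels some neutrophils, a different immune cell, at tail wounds. A drug that holds back only neutrophils can therefore seem to reduce macrophage recruitment.

The dye QUMA-1 picks out four-stranded RNA in human cells. In fixed malaria parasites, much of its glow comes from DNA, so total brightness overstates the RNA structures. In each case, a label trusted in one setting takes in something extra in another.

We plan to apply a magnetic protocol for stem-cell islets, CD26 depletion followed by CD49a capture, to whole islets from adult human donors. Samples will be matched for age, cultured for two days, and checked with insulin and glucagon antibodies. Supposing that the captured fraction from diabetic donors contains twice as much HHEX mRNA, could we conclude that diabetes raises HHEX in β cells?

A selection rule is moving to new material. Wherever that happens, unexamined populations may qualify and lend their properties to the target.

| Label | Intended target | Extra source |
|---|---|---|
| Red reporter | Macrophages | Neutrophils |
| QUMA-1 | Folded RNA | DNA |
| CD26/CD49a sort | β cells | Possibly δ cells |

Because δ cells express HHEX, a larger δ share could produce the increase with no change in any β cell. The conclusion would be premature.

In stem-cell islets, δ cells can accompany β cells into the CD49a fraction. Findings differ among laboratories, and for donor islets this is only a suspicion. To settle it, stain sparsely plated cells from every donor for insulin and somatostatin, with DAPI. Count several hundred, and compare the somatostatin-only share between groups. Before attributing the rise to β cells, co-stain HHEX with each hormone to see which cells contain it.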